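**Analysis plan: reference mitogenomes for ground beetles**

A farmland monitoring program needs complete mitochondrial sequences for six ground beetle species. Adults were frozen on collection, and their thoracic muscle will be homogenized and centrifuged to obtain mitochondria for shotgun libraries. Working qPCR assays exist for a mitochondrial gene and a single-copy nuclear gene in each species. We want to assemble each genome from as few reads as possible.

Nuclear DNA in an insect homogenate does not necessarily pellet at 1,000 × g. In moth thorax, much of it settles at 6,000 × g, making that supposedly mitochondrial fraction no better than whole tissue. Our libraries will therefore come from the supernatant of such a spin. Its best force is unknown for beetles and will be set separately for each species.

We will homogenize in cold buffered 0.32 M sucrose, retain an unspun sample and clear the remainder at 1,000 × g. Portions of the supernatant will receive 2,000, 4,000, 6,000 or 8,000 × g, and the liquid from each will then receive 13,000 × g. All spins will last 10 minutes at 4 °C.

Both pellets will be scored by E = 2^(ΔCt of pellet − ΔCt of unspun sample), where ΔCt is nuclear Ct minus mitochondrial Ct. The highest-scoring 13,000 × g pellet with adequate DNA will be sequenced. A small initial run will establish the depth required, since qPCR only approximates the gain in reads.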